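An electrophysiologist would naturally assume that a swelling-activated current stays off if the cell cannot swell. In neutrophils, however, exchanging the cell's contents with the recording pipette's solution switches it on anyway, and outward currents read too high.

A cancer biologist might equally trust the "kinase-dead" K78I mutant of LKB1. Yet it restores much of the normal enzyme's effect on gene expression, probably because a little remaining activity suffices. Each researcher has accepted a description of "off" in place of a measurement.

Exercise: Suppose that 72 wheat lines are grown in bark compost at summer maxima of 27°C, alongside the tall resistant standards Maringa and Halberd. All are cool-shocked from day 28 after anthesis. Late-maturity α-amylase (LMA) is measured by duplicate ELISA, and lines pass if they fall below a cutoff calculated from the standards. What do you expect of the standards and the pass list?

Solution: The standards are presumed silent, but tall wheats were classified unshocked. Like the pipette, the shock is a part of the procedure that might elicit the very response thought to be excluded. If it does, the standards will read high and the pass list will include susceptible lines.

The analogy cannot tell us about season. It is a particular observation that tall standards with 7B (LMA-1) resistance can turn positive after summer shocks. Warmth alone suppresses LMA in semi-dwarfs, whereas warmth and then cold can amplify it and alter the order of lines. The larger temperature drop is an untested explanation, and results elsewhere are mixed, so check in your own glasshouse.

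Add Hartog and Janz, which generally stay low after shock, and susceptible controls of both heights. Grow replicated shocked and unshocked sets every time. Once Hartog and Janz prove little changed, with shocked susceptibles clearly higher, set a working cutoff from those two alone: their shocked mean log optical density plus three standard deviations.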